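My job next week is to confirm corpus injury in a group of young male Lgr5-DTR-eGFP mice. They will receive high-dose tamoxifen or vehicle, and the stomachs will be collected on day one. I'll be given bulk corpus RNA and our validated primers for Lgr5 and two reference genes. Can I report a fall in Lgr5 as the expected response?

The strain makes me think of the case where this readout can mislead. After three daily doses of diphtheria toxin, chief cells can be lost while bulk Lgr5 shows no decrease, though not every lab sees that. In that experiment, ablation is judged by staining for gastric intrinsic factor.

These mice are getting tamoxifen, however, and carrying the receptor doesn't make this a toxin ablation. On day one after high-dose tamoxifen, bulk Lgr5 does fall, so qPCR reflects the injury. Both my time point and my sample type fit, and the ordinary analysis will do.

For each mouse, I'll subtract the mean reference Ct from the Lgr5 Ct to get ΔCt. Subtracting the vehicle group's mean ΔCt gives ΔΔCt, and relative expression is 2^(−ΔΔCt). I'll average technical replicates first and compare groups on the ΔCt scale, with one value per animal.

I'll run the plate as planned and report a drop in Lgr5 as the expected response to tamoxifen injury.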